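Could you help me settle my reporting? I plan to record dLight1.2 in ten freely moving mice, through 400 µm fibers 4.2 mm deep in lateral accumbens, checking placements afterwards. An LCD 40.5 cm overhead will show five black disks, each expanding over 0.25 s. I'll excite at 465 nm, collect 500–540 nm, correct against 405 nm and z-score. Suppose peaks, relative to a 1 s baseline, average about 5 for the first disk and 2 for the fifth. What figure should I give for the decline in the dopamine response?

The arithmetic is (5 − 2)/5, or 60%. Whether that describes dopamine depends on what else could produce the peaks and on whether they share a scale.

Screen light could reach the detector, since an LCD emits within 500–540 nm and the 405 nm correction would not reliably remove it. However, light from 40.5 cm away must cross about 4 mm of tissue or leak through the connector, so little should enter a shielded implant. A black disk also reduces the light, giving the wrong sign for a peak during expansion, and identical disks would give identical artifacts. Even a constant artifact of 0.5 z, which is generous, would only move the decline to about 67%.

Startle deserves more thought because it can habituate, as the signal does. Fiber bending, however, affects both excitation channels and is largely removed by the correction. Blood volume changes are corrected less well, but generally develop over seconds. To explain the decline, these residuals would need to reach about 3 z and follow individual disks, which is unlikely beside a fast dLight transient in densely innervated accumbens. The raw 405 nm trace would reveal any large movement artifact.

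Finally, the ratio requires a common baseline and standard deviation. If the disks follow closely, a separate baseline before the fifth could contain the tail of earlier responses. Using the 1 s before the first disk for the whole train avoids this, and the standard deviation then cancels within each trial.

The figure to report is a decline of about 60% in the peak dopamine response, measured with dLight1.2, from about 5 z at the first disk to 2 z at the fifth. It should be accompanied by the confidence interval across mice with confirmed placements, and described as a change in sensor signal, since absolute concentration was not measured.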